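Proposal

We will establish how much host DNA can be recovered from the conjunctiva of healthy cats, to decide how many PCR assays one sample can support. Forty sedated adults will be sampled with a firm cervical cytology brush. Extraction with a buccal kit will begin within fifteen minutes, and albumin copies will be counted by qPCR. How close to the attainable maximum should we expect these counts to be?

Review

Degradation in storage is the customary objection, but it hardly applies to samples extracted within fifteen minutes.

My concern is that one vigorous collector is being allowed to represent what a tissue can supply. Any measured yield also reflects how well that collector reaches cells, carries them and parts with them. Vigour guarantees none of this, so the figure may describe the tool's limits.

With this brush, expect counts well below what is attainable. You would underestimate the number of assays per sample and perhaps drop useful targets. The explanation probably involves poor fit in the conjunctival sac, with retention and release as other candidates, but it remains untested.

The practical point is firmer. On healthy feline conjunctiva, a small, soft flocked swab yields about five times more host DNA than the more abrasive cervical brush, and immobilising the cat does not close the gap. Please base the estimate on flocked swabs. If you want the brush figure too, assign the two devices randomly to opposite eyes, process them identically, and report the paired Ct differences alongside the swab's copy numbers.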